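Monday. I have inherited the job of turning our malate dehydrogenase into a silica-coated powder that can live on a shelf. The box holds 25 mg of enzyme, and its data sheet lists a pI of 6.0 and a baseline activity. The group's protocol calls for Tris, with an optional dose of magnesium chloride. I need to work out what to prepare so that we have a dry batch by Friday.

The default would be 50 mM Tris at pH 7, but at this pI that could leave me with an empty filter. The likely reason is that the enzyme lacks the positive charge to draw in anionic silica. Magnesium might only fool me, since extra precipitate can form with most of the enzyme still in solution.

My first choice is therefore plain 50 mM glycine at pH 7.4, which can give almost total capture. I must remove any Tris and keep checking the pH, as glycine hardly holds it there.

Support for this swap is slim, and pI is an imperfect predictor, so today I will spend 3 mg checking. I will set up glycine, Tris, and Tris plus 20 mM calcium chloride, each as 1 mL at 1 mg/mL, alongside enzyme-free blanks. Each gets prehydrolysed tetraethyl orthosilicate at 1:50, an hour to react, a spin at 14,500 × g and a water wash. I will subtract the protein in both liquids from the input and divide by the input. The highest fraction decides tomorrow's batch, leaving 24–48 hours for drying.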